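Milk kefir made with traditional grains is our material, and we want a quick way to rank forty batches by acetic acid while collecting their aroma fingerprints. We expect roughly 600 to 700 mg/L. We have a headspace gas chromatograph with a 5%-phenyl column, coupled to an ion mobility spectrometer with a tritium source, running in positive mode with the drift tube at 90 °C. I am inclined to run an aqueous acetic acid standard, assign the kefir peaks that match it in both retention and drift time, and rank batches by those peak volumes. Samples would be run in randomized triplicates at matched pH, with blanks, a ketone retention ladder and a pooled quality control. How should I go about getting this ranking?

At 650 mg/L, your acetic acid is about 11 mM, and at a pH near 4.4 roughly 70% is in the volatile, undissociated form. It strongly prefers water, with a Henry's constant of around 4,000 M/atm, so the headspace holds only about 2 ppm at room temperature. Will that small amount give a peak of its own among everything else kefir releases? The yeasts in traditional grains make ethanol and ethyl acetate, and the bacteria make diacetyl. All leave water more readily than the acid, elute early on your column and compete for a limited supply of charge. Your batches span only about 15%, so modest interference could reorder them.

Calculation takes us no further, and the rest comes from a small amount of experimental evidence. The acid can give no peak in fermented milk at your concentrations, while ethyl acetate and diacetyl give peaks that match its standard in both retention and drift time. Some setups resolve all three, so yours needs checking, and an acid standard alone cannot do that.

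Rank the forty batches with an enzymatic acetate assay on clarified kefir, keeping the headspace runs for fingerprints. Treat differences within the assay's precision as ties, and run separate acid, ethyl acetate and diacetyl standards before naming those peaks. I am confident in this route, though unsure what your instrument will resolve.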